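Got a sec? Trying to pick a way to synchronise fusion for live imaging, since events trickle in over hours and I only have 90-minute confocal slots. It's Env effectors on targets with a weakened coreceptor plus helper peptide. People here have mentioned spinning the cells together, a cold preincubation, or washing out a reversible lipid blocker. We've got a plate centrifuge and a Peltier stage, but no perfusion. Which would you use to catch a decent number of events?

I'd use a brief spin followed by a hold at the warmest temperature that still prevents fusion, then trigger fusion on the Peltier stage. That lets Env engage its receptors without fusing, and primes it better than 4°C does. For CCR5 lacking its N-terminus, start at about 27°C. Other weakened coreceptors may differ, so check in a spare well.

1. Seed targets the day before at about 70% confluence in glass-bottomed wells. Label effectors with calcein AM and targets with a far-red dye.
2. Add one or two effectors per target in HEPES-buffered medium with your usual peptide concentration, and spin at 200 g for two minutes.
3. Hold at about 27°C in the dark for two to three hours before your slot. Keep peptide present throughout, since coreceptor engagement appears to be the slow step and to need bound peptide.
4. Choose six to ten fields at 20x, take a baseline, and jump to 37°C.
5. Image every 30 to 60 seconds for an hour at low laser power, scoring dye transfer.

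Rehearse the jump with a probe in a dummy well, because the medium lags behind the display. Use a small volume, autofocus and a dry objective, since immersion lenses draw heat away.

If cells fuse during the hold, drop a degree or two at a time. Intact CCR5 controls need about 18°C, but truncated CCR5 engages poorly there. If events stay sparse, add fields and use targets with more coreceptor, as synchronising won't necessarily raise the yield. Keep lysophosphatidylcholine washout as a last resort, since it can be toxic and manual washes dislodge your pairs.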